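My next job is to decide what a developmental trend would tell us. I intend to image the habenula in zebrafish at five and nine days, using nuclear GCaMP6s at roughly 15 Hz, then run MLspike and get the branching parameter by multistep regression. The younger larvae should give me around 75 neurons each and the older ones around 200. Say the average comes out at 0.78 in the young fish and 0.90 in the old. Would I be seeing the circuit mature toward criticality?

The age groups differ nearly threefold in recorded neurons, and the lower m would belong to the group with fewer. That matters because, in these recordings, estimated m goes down when neurons are dropped from the very same fish. The probable reason is that spikes from a small, fixed set of cells get summed into slow frames, which does bias m downward in a simulated lattice. I could therefore see an age trend without any change in dynamics.

First, I'll take each fish separately and draw random subsets of 20, 40, 60 and 75 neurons, continuing to 110, 150 and 190 where I have them. Fifty draws per size seems a reasonable start.

Second, I'll sum each subset's spikes per frame and refit m with unchanged settings. Then I'll plot the mean against neuron number, with the full-count value at the end. I especially want to see what the older fish read at 75.

Third, I'll look at the slopes. If the curves are flat over the counts my larvae span, I'll keep every neuron and test the age difference normally. If a curve is still going up at its last point, I'll read that m as a possible lower bound. I won't assume that 200 cells is enough just because it would be in a lattice.

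Fourth, with rising curves, my first attempt will be to compare ages at the largest count nearly all the fish reach, perhaps 65, averaging over draws. I'll repeat that at other counts. This sacrifices neurons and any fish below the cutoff, and some bias depending on true m may remain, so it goes beside the all-neuron result.

Finally, if any sessions use a different frame interval Δt, I'll compare τ = −Δt/ln(m).

If the gap disappears at equal counts, I won't claim maturation from it. If it holds across counts, I'll report it as evidence of a change with age.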